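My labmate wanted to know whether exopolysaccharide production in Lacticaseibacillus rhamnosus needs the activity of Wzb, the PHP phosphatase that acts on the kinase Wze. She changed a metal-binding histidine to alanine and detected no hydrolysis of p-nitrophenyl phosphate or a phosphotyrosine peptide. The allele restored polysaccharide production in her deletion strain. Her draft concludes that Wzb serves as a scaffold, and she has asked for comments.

The scaffold claim could misclassify a working enzyme. A histidine mutant can fail on both artificial substrates yet dephosphorylate its partner about as fully as wild type in an endpoint assay. So far, rescue shows only that this histidine is dispensable.

She should incubate phosphorylated Wze with the mutant, wild type, or buffer, then blot for phosphotyrosine and total Wze. She should also test an alanine substitution of the motif III arginine, and complement with a folded mutant that leaves Wze phosphorylated after long incubation. Rescue supports scaffolding only if cellular Wze also stays hyperphosphorylated.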